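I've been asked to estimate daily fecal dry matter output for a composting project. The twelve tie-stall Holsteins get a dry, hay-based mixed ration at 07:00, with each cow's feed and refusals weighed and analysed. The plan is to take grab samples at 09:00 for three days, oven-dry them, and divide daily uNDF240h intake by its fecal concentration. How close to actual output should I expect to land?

Poor intake figures would ruin this, but individual weighing and analysis cover that.

What bothers me more is that one moment is standing in for a whole day. If a concentration rises and falls on a schedule, returning at the same hour just finds the same part of the wave. Extra days make the answer steadier without making it truer.

My moment is two hours after feeding, when fecal marker is known to run low, probably because meals and rumination move digesta along unevenly. That concentration is my denominator. I should therefore expect to overestimate output, and we would plan for more solids than the cows produce.

On a dry ration delivered each morning, fecal uNDF240h, like the fiber digestibility calculated from it, tends to be lowest in the first four hours and near its peak at twelve. I'll move collection to 15:00, eight hours after delivery, and keep the three days. If evening help is available, I'll instead sample at 19:00 and at the next 07:00 delivery, and average the two concentrations before dividing. Either should better approximate the daily mean.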